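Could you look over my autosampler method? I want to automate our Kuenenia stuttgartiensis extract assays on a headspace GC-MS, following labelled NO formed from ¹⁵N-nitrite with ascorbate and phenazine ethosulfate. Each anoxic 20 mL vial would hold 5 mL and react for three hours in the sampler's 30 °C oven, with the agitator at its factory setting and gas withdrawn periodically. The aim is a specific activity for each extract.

Specific activities from that method would come out too low. Shaking reduces nitrite-reducing activity in Kuenenia preparations, and whatever lies behind the loss, the practical response is the same: disable the agitator, including any mixing before injections. More headspace raises activity, so cut the liquid to 0.3 mL per vial.

Use 20 µg of extract protein per mL, keep the vials dark, and calibrate NO at the same fill, temperature and sampling settings. Three hours is workable without mixing, so keep your timing and program the oven for heating alone.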